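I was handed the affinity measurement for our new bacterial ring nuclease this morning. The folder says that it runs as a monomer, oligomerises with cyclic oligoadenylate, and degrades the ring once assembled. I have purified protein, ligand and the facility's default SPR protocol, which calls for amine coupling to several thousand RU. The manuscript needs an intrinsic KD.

If I pack the monomers that closely, they could assemble and digest what they bind. I would be fitting koff plus turnover, and my KD might come out tens of times too high.

I'll therefore make six surfaces, halving the coupling concentration from 1 µM, and use the value where KD flattens at low loading. I also need to order a cleavage-resistant analogue, which should match that value at every loading. The precedent is thin, so I won't assume the size of the effect. If my signal fades before KD flattens, I can only claim an upper bound.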